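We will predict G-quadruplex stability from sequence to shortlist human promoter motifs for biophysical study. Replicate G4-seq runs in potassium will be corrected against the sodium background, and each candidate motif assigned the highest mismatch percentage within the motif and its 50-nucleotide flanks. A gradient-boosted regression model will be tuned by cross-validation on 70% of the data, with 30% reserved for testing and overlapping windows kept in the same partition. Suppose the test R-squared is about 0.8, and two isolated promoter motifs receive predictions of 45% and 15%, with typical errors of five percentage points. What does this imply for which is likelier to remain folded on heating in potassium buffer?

Your model predicts how strongly a sequence disrupts a polymerase in potassium relative to sodium, so the question is how well that carries over to heating. More stable quadruplexes generally occupy more of the template and resist unwinding for longer, which gives the score a sound physical link to thermal stability. Folding kinetics and topology also affect stalling, and could reorder motifs with similar scores. Here, though, the gap is 30 points, against a rough error of seven on the difference if the errors are independent.

Taking the maximum across the flanks could credit a weak motif with a strong neighbour's signal. That would matter in a G-rich cluster, but your two motifs are isolated, so there is no obvious neighbour to supply it.

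Sodium also supports some folding, so an exceptionally stable structure might stall in both conditions and lose signal on correction. To reverse your ranking, the 15% motif would have to stall heavily in sodium already. Since potassium usually stabilises quadruplexes much more strongly, that is an unlikely exception, and poor sodium read quality at the locus would reveal it.

The 45% motif is therefore the likelier to remain folded on heating and should have the higher melting temperature, so I would prioritise it. The percentages are neither folded fractions nor convertible to melting temperatures without calibration, and the 15% motif may still form a weaker quadruplex. CD or 295 nm UV melting of both, at the same potassium concentration, will give you the size of the difference.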